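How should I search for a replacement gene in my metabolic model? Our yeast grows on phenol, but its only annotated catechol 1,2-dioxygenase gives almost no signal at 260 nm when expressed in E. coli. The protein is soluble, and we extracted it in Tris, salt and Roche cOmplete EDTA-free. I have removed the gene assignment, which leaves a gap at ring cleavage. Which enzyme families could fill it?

Your gap may not exist. That protease inhibitor can nearly silence a yeast catechol dioxygenase, so restore the assignment provisionally. This is known from just one enzyme, but yours is easy to check.

Break half of a new pellet with the cocktail and half without, keeping both cold. Assay immediately against an empty-vector blank, because frozen or stored extracts can also read negative. Next, return cocktail to some untreated extract at your original dose and contact time. If leaving it out reveals activity and adding it suppresses activity, keep the gene and skip the search.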